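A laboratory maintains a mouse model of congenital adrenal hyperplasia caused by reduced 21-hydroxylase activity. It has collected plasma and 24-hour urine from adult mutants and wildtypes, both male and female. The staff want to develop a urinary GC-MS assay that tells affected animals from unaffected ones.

Question 1. Which compound should they target, and why would reasoning from patients miss it?

They should target tetrahydroprogesterone with three additional hydroxyl groups, which is elevated in mutants of both sexes. The proposed positions are 6, 11 and 16. Patients accumulate 17-hydroxyprogesterone, but adult mice lack adrenal CYP17A1 and accumulate progesterone. Merely removing the 17-hydroxyl from human markers suggests pregnanediol or 11-oxo-pregnanediol. Those might still carry information, but this reasoning overlooks the mouse's extensive steroid hydroxylation and never reaches the demonstrated marker.

Question 2. Could they measure the loss of the enzyme's downstream product instead?

They can use reduced tetrahydrocorticosterone as supporting evidence in females. In males it is below detection even with a normal enzyme, so its absence says nothing about genotype. Also, when some enzyme activity remains, expect the precursor to rise by a much larger factor than the product falls.

Question 3. How should they build and validate the assay?

First, they should acquire full scans of derivatized urine and compare known genotypes separately for each sex, retaining peaks that human libraries do not recognize.

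Second, they should find a mutant-enriched peak fitting C21H34O5, nominal mass 366. Methyloxime-trimethylsilyl derivatization adds 29 per ketone and 72 per hydroxyl. One ketone and four hydroxyls predict 683, with fragments at m/z 652 and 562, all requiring experimental confirmation.

Third, they should examine the whole spectrum and retention index, because tetrahydrocortisol has an identical formula.

Fourth, they should take quantifier and qualifier ions from the measured spectrum. Unless they have an authentic standard, the structure remains tentative and concentrations semiquantitative.

Finally, they should derive male and female cutoffs from their colony, test these in independent genotyped mice, and confirm agreement with plasma progesterone.

The evidence is limited to one line at one age and does not establish stereochemistry, diagnostic accuracy or treatment response. A different age, strain or mutation calls for fresh full scans.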